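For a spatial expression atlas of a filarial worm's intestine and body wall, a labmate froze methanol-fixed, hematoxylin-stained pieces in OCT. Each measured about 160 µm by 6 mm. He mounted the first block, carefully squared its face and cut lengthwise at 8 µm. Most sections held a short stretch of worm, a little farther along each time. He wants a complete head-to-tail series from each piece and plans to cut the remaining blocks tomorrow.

He should change the mounting before continuing. A profile that migrates along the body shows that the worm lies tilted inside the block, however square the face is. By (d − L tan θ)/t, with diameter d, length L, tilt θ and thickness t, he can expect 20 whole-length sections when level, about 7 at 1° and none at 1.5°.

The fix is to re-embed on a precut surface. He should plane a layer of plain OCT on the chuck, lock the head and mark the chuck's position. Next he should recover a piece cold, strip off its old OCT and lay it in full contact with that layer, softening it slightly only if it is bowed. A little chilled OCT, frozen immediately, secures it. After retracting the head, reseating at the mark and equilibrating, he should collect from the first speck of stain.

There is only modest evidence that RNA is unaffected in fixed worms. He can check by comparing integrity numbers from pooled spare pieces mounted each way.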